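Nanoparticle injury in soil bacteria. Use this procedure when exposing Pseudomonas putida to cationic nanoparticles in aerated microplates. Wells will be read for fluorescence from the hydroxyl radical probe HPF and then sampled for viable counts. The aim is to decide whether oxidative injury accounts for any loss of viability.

Most people first try dipyridyl rescue. Yet in aerobic E. coli, otherwise nonlethal dipyridyl increases HPF signal, DNA damage and killing by membrane-active SM10.

1. Test particles and vehicle with 0, 250 and 500 µM dipyridyl, because outcomes vary by laboratory and agent.
2. Call absent rescue inconclusive unless HPF returns to baseline, since radicals may remain.
3. Compare aerobic and anaerobic killing without chelator, including untreated wells, because P. putida needs oxygen to grow.
4. If oxygen removal itself compromises the cells, report the requirement for reactive oxygen as unresolved.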